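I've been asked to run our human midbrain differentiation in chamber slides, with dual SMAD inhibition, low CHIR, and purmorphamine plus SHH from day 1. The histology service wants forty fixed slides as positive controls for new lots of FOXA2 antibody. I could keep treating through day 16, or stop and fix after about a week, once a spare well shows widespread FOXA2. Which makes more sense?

Stopping at an early marker makes me pause. Whenever a product has further steps to complete, evidence that it has begun well tends to exaggerate how well it will finish. In these cultures FOXA2 spreads before midbrain identity is complete, and removing purmorphamine then can leave few EN1-positive cells without lowering the FOXA2 count.

But for that to mislead me, FOXA2 would have to be standing in for some later achievement. Here there isn't one. The service needs fixed nuclei containing FOXA2 protein, and the spare well measures exactly that. EN1 contributes nothing to testing the antibody, and the extra days would only cost medium and labour.

I'll take the shorter route, stain the spare well with our current antibody lot, and fix all forty slides once FOXA2 is widespread.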